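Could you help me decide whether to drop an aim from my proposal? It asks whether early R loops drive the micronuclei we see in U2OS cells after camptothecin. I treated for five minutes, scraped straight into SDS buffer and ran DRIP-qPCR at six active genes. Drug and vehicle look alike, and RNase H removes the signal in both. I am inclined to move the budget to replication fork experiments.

Dropping the aim now could mean abandoning it over a false negative. Your harvest denatured drug-trapped topoisomerase I before it closed its cuts. The remaining nicks are thought to release nearby hybrids during purification, mainly in treated samples, and RNase H controls cannot show that loss.

Repeat the pulse, wash both groups with PBS, and leave them in warm, drug-free medium for 15 minutes so the DNA reseals. Only then add SDS/proteinase K. Support for this interval is limited, so run your original harvest alongside. If gains emerge after washout, keep the aim.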